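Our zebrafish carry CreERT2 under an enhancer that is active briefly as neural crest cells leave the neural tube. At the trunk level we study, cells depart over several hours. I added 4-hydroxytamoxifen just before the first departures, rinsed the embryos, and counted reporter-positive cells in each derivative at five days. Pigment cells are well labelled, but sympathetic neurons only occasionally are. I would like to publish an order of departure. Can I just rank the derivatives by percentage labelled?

Each labelled cell descends from one that held enough CreERT2 and enough drug at the same time to recombine. Your percentages therefore reflect enhancer strength as well as timing. Rinsing does not stop activity instantly, so if later migrants express more Cre, they can outscore the pioneers. Treating even earlier may just pair fading drug with weak expression.

Get the order from a series of start times. Divide a stage-matched clutch into groups and begin treatment at successively later stages, keeping concentration and duration fixed. Once all derivatives have formed, divide labelled cells by total cells for each, and compare within larvae. The derivative whose label drops out first passed through the expressing state first, however modest its initial coverage.

I cannot say whether your enhancer strengthens over time, and a steady or falling one may show no such bias. Stain early and late embryos together for the oestrogen receptor domain and image them identically. Also treat and rinse before enhancer onset to get a minimum estimate of persistence. To label only pioneers, find a driver that their followers lack.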